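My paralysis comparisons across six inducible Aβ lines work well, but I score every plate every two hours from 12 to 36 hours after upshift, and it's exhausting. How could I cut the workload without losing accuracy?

Drop the readings where nothing happens. Use your existing curves to find when each line goes from about 10% to 90% paralyzed, and score two-hourly only there, with one earlier check and one at 36 hours. Test this first by thinning your old data and seeing whether the line differences hold.

- Pick off paralyzed worms as you count, so each round gets quicker.
- Upshift two matched-stage cohorts 12 hours apart to cover the window in daytime, with all six lines in both.
- If you only need each line's median, try three- or four-hourly readings, provided two or three land on the slope.

With uneven gaps, use interval-censored survival analysis, recording when each worm was last moving and first paralyzed, so the schedule doesn't bias comparisons.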